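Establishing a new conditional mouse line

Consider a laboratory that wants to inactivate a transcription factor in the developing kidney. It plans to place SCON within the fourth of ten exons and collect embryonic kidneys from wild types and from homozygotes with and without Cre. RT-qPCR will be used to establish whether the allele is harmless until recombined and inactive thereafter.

Place the cassette so that losing the exon's downstream segment causes a frameshift and premature stop. This matters because the cassette's donor can bypass that segment and join exon 5, sometimes without Cre and, in affected genes, almost invariably after it.

Distant amplicons include these faulty transcripts and can appear normal. Measure both a distant junction and the segment's junction with exon 5, expressing each as 100 × 2^(−ΔΔCt) percent of wild type. A lower value for the latter supports skipping. Because evidence is mixed and the proportion of alleles affected is unknown, examine each new line.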